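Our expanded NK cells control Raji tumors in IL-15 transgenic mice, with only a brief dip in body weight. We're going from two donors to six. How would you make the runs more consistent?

I'd put most of the effort into making the cell product the same each time, so that the differences left are really donor differences. Bank starting cells from all six donors, reserve single lots of feeders, serum and cytokine, and fix the feeder ratio, split density and harvest day. Set release criteria now, such as over 85% viability, over 90% CD56+ CD3− cells and under 1% T cells. Run a Raji killing assay on each batch, but record the result without excluding weak donors.

For the mice, keep sex, age and any irradiation constant, and thaw Raji from one bank at a fixed interval before inoculation. Randomize on tumor burden the day before treatment, mix groups within cages, and inject NK cells within an hour of harvest.

I'd run three blocks of two donors, each with tumor-only controls and a reference arm expanded from one of your original donors. That separates a bad run from a weak donor. Freezing finished cells makes scheduling easier, but pilot it first because thawing can cost potency.

Pilot each new donor in a few mice, since some may turn that brief dip into real toxicity. If one does, try washing the cells and resting them without cytokines for the last two to four days of culture to lower their activation. If that helps and Raji control holds, do it for all six.

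In the main runs, weigh daily through the first week and count blood NK cells weekly. Analyze with donor as the biological replicate and run as a block. KIR and HLA typing, plus CD16 genotype if you add rituximab, can help explain outliers.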